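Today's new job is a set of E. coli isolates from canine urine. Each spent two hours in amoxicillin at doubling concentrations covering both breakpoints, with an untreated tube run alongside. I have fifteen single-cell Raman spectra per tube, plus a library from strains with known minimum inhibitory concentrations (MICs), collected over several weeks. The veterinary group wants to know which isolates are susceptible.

What catches my eye is amoxicillin at doses near the MIC, measured cell by cell. Some susceptible cells may gain nucleic-acid intensity and lose protein intensity, others do the opposite, and others stay put. A tube average could therefore pass for resistant, and no flat boundary will isolate the middle group.

I will correct and normalise over 650–1750 cm⁻¹, then subtract the matching strain-and-day control mean from every spectrum. Principal component histograms should reveal any two-sided response, and I must keep both tails.

Next I will train a radial-kernel support vector machine on susceptible library cells, with untreated ones as "no effect" and inhibitory doses as "effect". Each new cell gets one vote. An "effect" majority at the susceptible breakpoint means susceptible, while a "no effect" majority at the resistant breakpoint means resistant. Anything else stays unresolved.

Subsampling will tell me whether fifteen cells suffice. Few strains support this approach, so I will withhold whole days and strains, check the known resistant ones, and run averaging on identical folds.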